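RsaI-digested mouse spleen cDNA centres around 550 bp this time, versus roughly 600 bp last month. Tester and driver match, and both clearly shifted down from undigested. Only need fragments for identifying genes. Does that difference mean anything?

No, that difference is very unlikely to mean anything, so go ahead with adapter ligation. A 50 bp shift in the centre of a broad smear is within ordinary variation from loading, gel running and reading by eye.

You already have the results that matter, since both samples shifted down after digestion and tester and driver match each other. Fragments around 550 bp are typical for RsaI-digested cDNA and are ample for identifying mouse genes. When you search the sequences, include the genome as well as transcripts, because some inserts will come from untranslated regions.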